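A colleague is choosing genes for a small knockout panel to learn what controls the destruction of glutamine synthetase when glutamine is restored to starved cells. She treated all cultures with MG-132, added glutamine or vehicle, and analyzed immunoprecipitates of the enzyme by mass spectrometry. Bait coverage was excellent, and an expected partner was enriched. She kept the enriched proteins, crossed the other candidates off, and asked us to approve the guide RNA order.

Hold the order until the exclusions have been checked, because the panel cannot find a regulator that was left off it. Every exclusion rests on proteasome-inhibited cells. Inhibition can loosen a real partner while improving recovery of the bait and other partners, so her quality checks do not establish that the list is complete. Having MG-132 in the vehicle arm is no safeguard, since it may suppress the glutamine response itself. An enzyme under product feedback deserves particular care, as preserving it might change metabolites that govern binding. That mechanism is unproven, and the interference itself is only thinly documented.

She should follow bait and partners after glutamine addition without inhibitor, then choose an early harvest with detectable binding. More cells can make up for partial bait loss. She should next run vehicle and glutamine with and without MG-132 in parallel, including control IgG on glutamine-treated lysate. For each candidate, she should subtract background and divide by bait intensity.

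The panel should include proteins reproducibly recruited under either condition. If ordering cannot wait, she should restore the crossed-off candidates.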